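A perception researcher would naturally assume that better accuracy means better processing. But when flashed items are sorted by two rules, the rule that groups the hardest-to-see items together can score higher, probably because seeing nothing hints at the answer.

Similarly, a microscope that senses height with a hovering pipette holds a gap that depends on surface charge. Weakly charged layers on highly charged supports can therefore look too thick. Both readings include an unwanted contribution.

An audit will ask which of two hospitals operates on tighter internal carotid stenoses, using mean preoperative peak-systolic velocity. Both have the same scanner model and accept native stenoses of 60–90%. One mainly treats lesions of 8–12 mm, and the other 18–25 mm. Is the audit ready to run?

These groups also differ in a second trait, which could inflate one side's score.

| Reading | Target | Extra contributor |
|---|---|---|
| Accuracy | Processing | Visibility |
| Height | Thickness | Charge |
| Velocity | Tightness | Lesion length |

The second hospital could wrongly appear to treat tighter disease. In stenoses of at least 50%, length beyond about 7 mm can raise velocity at a given area. Unlike the pipette's error, this is unexplained, so any correction is empirical.

Revise the audit to record every lesion's total length, and model velocity against length divided by area. Because findings vary between laboratories, check that model against reference imaging at both hospitals before comparing estimated areas.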